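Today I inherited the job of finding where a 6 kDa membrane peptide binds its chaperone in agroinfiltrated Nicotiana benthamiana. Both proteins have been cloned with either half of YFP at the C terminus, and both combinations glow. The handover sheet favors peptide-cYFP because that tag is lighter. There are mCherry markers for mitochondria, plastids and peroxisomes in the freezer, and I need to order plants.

I need enough for six mixes plus controls, crossing both combinations with all three markers. Two glowing combinations can occupy different organelles, because either fragment may obstruct targeting, and the lighter tag is no guarantee. I will also move the peptide's tag to its N terminus. I will start each of the three strains at OD600 0.1, image on day three, and then titrate, since dose can shift location too. If patterns differ, I will report them all. One configuration cannot rule an organelle out.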